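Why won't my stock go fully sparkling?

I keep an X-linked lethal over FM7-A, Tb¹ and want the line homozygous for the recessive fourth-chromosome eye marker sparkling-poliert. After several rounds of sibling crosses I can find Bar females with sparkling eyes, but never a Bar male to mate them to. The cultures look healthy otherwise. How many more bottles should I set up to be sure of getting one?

More bottles won't help, because that male dies. FM7-A is an X;4 translocation. Its large piece, Ts(1), carries Bar and Tubby, while its essential X tip and rDNA ride on an unmarked fourth chromosome, Ts(4). Your carrier males are Ts(1)/Y; Ts(4)/sparkling. A second sparkling chromosome would replace Ts(4), leaving them without an X tip. Females can survive the swap because their other X supplies one. Since your lethal kills the non-balancer sons, a fully sparkling stock would have no fathers.

Change the order of work:

1. Cross lethal/FM7-A virgins to males carrying a fluorescent FM7c.
2. Keep the fluorescent, non-Tubby daughters, which are lethal/FM7c, and establish a stock with FM7c males.
3. Make sparkling homozygous. This also clears out Ts(4), which can otherwise linger unseen.

If you must keep Tubby, introduce the free duplication Dp(1;f)1187, which rescues the males by providing the tip separately.

To confirm the diagnosis, cross balancer females to sparkling homozygotes and backcross the balancer daughters. With an intact balancer, about half the balancer sons will be sparkling. With the translocation, essentially none will.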